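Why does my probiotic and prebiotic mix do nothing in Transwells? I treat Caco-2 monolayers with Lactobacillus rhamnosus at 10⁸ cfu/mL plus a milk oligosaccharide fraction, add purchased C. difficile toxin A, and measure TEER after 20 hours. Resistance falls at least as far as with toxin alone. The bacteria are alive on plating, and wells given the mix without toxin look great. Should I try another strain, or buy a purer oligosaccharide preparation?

Before replacing anything, try about a thousandfold fewer bacteria. Overnight, the pair can protect best near 10⁵ cfu/mL and lose that effect above 10⁷. Small inocula grow to high density with oligosaccharides, whereas large ones get there regardless, which may be part of the reason. Your healthy toxin-free wells don't rule this out, as overdosing can show only under challenge.

1. Wash the bacteria into assay medium. Leftover MRS broth protects against toxin A by itself.
2. Adjust your toxin batch so that unprotected monolayers finish at about 20% of baseline TEER.
3. Pick an oligosaccharide concentration that gives under 10% protection alone. You could try 5 mg/mL first.
4. Prepare tenfold dilutions from 10⁸ down to 10³ cfu/mL, each with and without oligosaccharides. This step matters most. Bacteria-only wells would point you to the wrong dose if used by themselves.
5. Read baseline TEER, put the treatments in direct contact with the cells, and add toxin two hours later. Also challenge wells containing plain medium, oligosaccharides only, and 20% MRS, your positive reference.
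6. After 20 hours, calculate R = final TEER/baseline TEER. Percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin).
7. At each inoculum, subtract the bacteria-only and oligosaccharide-only protection from that of the mix. Take the largest difference, extend the series if it falls at either end, and confirm it on another day.
8. Record final counts, pH and epithelial viability. In the confirmation, include medium matched for pH with lactic acid, killed bacteria with oligosaccharides, and live bacteria with lactose. These test whether acid, dead cells or a simple sugar would suffice.

Don't discard a dose for reaching pH 5, since protective cultures can, and extra buffer might interfere. Support for 10⁵ is thin and comes from T84 cells, so let your own Caco-2 curve decide. If no inoculum works, then try another pairing.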